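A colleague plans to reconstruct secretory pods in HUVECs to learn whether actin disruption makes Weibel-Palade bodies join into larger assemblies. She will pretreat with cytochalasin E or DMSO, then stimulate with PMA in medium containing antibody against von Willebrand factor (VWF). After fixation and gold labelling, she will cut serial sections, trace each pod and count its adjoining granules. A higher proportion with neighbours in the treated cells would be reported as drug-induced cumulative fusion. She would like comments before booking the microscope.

The sectioning and tracing are suitable, but the antibody must be applied later. In PMA-stimulated HUVECs, cytochalasin E with anti-VWF antibody in the medium takes the proportion of fused granules touching another from around 10% to around 50%. The drug on its own produces no increase, and antibody on its own produces a slight one. Her control would look reassuring, and she would assign to actin disruption a change that depends on her label as well.

Nor can she argue that the drug would gather partners anyway by holding granules open. Fused granules are reported to last more than five minutes with cytochalasin E alone, and contacts still do not rise.

I suggest this revision.

1. Add 1 µM cytochalasin E or matched DMSO 15 minutes before stimulation.
2. Keep it present during 10 minutes of 100 ng/ml PMA, without antibody.
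3. Hold the pH equal between dishes, because medium at pH 5.5 gives a similar rise in contacts with no actin drug.
4. Fix, then label external VWF with antibody and 10 nm gold.
5. Trace coded serial sections from at least three independent experiments, and divide the fused granules with a contact by all the fused granules traced.

This eliminates the antibody-dependent rise. She should describe the outcome as contacts, since adjoining granules need not have merged, and bear in mind that emptied pods may carry too little VWF to be found.

If she wants to retain the original conditions too, she needs four groups: drug and DMSO, each with and without 1:500 antibody during stimulation. All four should be labelled after fixation and scored blind. An increase confined to the antibody pair is reported as antibody-dependent, while one that persists without antibody calls for live imaging to confirm merging.

I recommend booking the microscope for the revised protocol and taking the drug's effect from the antibody-free reconstructions.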